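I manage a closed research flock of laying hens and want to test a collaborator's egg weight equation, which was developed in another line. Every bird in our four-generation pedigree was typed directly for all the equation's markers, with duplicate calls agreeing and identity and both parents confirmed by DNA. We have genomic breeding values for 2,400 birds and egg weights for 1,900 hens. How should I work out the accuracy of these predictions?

You can treat the genomic breeding value (GEBV) as fully heritable, as theory suggests. That assumption fails when imputed genotypes, mixed-up samples or wrongly recorded parents add variation that does not follow the pedigree. The GEBV then needs an estimated residual variance and covariance. Your markers were read directly and your pedigree is confirmed throughout, so those sources of noise are negligible.

Set up a two-trait REML analysis with pedigree relationships. Give the GEBV a mean and an animal effect. Give egg weight its usual fixed effects, such as hatch and age, plus an animal effect and a residual. Fix the GEBV residual variance at a tiny positive value so that the software runs, and leave out the residual covariance. Estimate both genetic variances and their covariance.

Divide that covariance by the product of the two genetic standard deviations to obtain the accuracy. Quote the heritability from a routine GEBV-only fit beside it, which should be close to one. Include standard errors, since 1,900 phenotypes may leave considerable uncertainty.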